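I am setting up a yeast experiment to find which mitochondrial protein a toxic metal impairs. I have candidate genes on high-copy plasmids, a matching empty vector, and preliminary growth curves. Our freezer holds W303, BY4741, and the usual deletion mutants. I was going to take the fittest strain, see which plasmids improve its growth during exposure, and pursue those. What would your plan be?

Choose a host with a slight mitochondrial weakness, which in your freezer means BY4741. Its Hap1 regulator is defective, and that allows extra ferredoxin to protect against copper. In W303, or after HAP1 repair, you could miss this real target, possibly because the cells already have enough capacity. Leave the antioxidant mutants frozen: they can lose the benefit or even suffer from the added protein.

This advice rests on a single protein and metal, so try your likeliest candidate in both backgrounds before committing.

Next, adjust the metal until vector controls grow slowly in minimal medium with 2% glucose. Start exponential cells at OD600 0.1 and 30°C, with and without metal, and repeat independently at least three times. Compare ln(2)/doubling time with the control, and also scale each improvement by measured fold overexpression.

For hits and negatives you care about, test weakened alleles at a nearly harmless dose. That can work in W303 too. Don't discard a hit because HAP1 repair suppresses it. Finish by checking iron-55 loss from iron-sulfur candidates and recovery of a downstream function, since an undamaged pathway partner can also help growth.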